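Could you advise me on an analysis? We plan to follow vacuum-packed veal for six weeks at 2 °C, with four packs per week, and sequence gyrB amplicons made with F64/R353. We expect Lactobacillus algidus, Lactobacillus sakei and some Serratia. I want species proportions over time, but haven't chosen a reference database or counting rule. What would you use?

Choose with care, because a database also acts as a sieve: whatever it can't recognise gets dropped. When the dropped material belongs disproportionately to certain targets, they seem to fade from the sample. People testing vesicles as delivery vehicles meet something similar when a spin to clear unloaded cargo wipes out their signal, probably by losing the carriers.

A database of gyrB alone would shed parE, the paralogue that your primers also amplify. That means losing about 80% of L. algidus reads, 30% of L. sakei reads and nothing from Serratia. You could miss the week when L. algidus takes the lead.

Take both genes from several genomes per species, trim them to the amplicon, and label them by gene and species. Assign against the whole set, with cutoffs based on its within-species and between-species distances. For each species, divide gyrB plus parE reads by the sample's total of both. Don't halve anything, since pooling doesn't overcount the parE-rich species. Run a mock community alongside to check the proportions.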